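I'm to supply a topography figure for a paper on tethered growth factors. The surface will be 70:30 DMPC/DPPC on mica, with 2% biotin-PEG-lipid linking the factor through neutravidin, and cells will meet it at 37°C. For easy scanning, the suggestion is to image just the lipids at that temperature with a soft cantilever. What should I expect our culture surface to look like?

The picture would be of a simplified specimen, while the caption would describe the complete one. Leaving something out for convenience assumes that it merely sits on top. Near a change of state, though, an attachment can reorganise what lies beneath it, and omitting it removes the very thing the picture ought to reveal.

With melting predicted to end around 31°C, I expect the bare bilayer to be flat and featureless. Once neutravidin binds, I expect domains less than 300 nm across. They are probably gel, which would mean that melting ends at least five degrees late, though I can't say why. The easy figure would advertise a uniformity that the cells never encounter. Fluorescence wouldn't contradict it, since the domains are unresolved and bleaching still recovers fully.

So the figure needs paired panels. I'll scan a 3 µm field at 37°C, introduce protein into the liquid cell at the culture loading, wait an hour, and rescan. I'll treat pure DMPC identically, where lipid domains should be absent but ordinary protein clumps could still show. Beside the images I'll put diffusion coefficients for both coated surfaces, on matching supports, with enough repeats to resolve a difference of about 15%.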